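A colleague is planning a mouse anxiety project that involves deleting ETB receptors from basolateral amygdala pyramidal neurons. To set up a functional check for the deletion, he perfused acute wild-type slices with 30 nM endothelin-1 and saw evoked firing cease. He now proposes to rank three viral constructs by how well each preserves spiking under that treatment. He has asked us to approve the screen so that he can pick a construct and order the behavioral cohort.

The screen should wait until its dose is corrected. Ranking constructs this way assumes that the loss of firing comes from neuronal ETB receptors. However, acute slices retain contractile vessels, and endothelin-1 at 1 nM or more constricts them, disrupts recordings and abolishes spikes. A deletion confined to neurons leaves that process intact. An excellent construct could appear to fail, while the winner might just be the one whose cells sat in tissue that moved least.

Adding vehicle would not reveal this, since it has no constricting action. Rescue by an antagonist would also be ambiguous, because the drug reaches vessels too.

I recommend this order of work.

1. Set aside the 30 nM recordings as possible vascular artifact or injury.
2. Serially dilute the peptide to 100 nM, then add 25, 50 or 100 µL to 50 mL of perfusate for 50, 100 or 200 pM.
3. In a separate wild-type slice for each dose, follow a large vessel beside the recording site before and during treatment. Reject doses that narrow it or shift the field.
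4. Take the highest remaining dose at which series resistance holds within 15% of baseline for half an hour. About 200 pM is likely, although support for that value is slim and his own pilot should settle it.
5. Establish the reference response against time-matched vehicle with 500 ms injections from 0 to 500 pA. Look for a raised threshold current and a partial fall in firing frequency.
6. Compare each construct with control virus at that dose, judging it by loss of this partial suppression. Use each cell's own baseline, since removing ETB signaling may alter firing by itself. Any confirmation with BQ-788 likewise needs an antagonist-only group.

The smaller response may require more cells, but it gives him a sound basis for choosing a construct before committing animals to behavior.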